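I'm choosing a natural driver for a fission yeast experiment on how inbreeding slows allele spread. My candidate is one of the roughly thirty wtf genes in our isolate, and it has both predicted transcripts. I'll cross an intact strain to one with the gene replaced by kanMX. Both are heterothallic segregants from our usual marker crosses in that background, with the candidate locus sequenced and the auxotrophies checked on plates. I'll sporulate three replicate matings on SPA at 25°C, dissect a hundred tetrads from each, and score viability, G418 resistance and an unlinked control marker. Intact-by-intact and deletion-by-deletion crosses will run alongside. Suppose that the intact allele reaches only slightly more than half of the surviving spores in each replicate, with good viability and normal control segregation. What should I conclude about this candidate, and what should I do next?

This result would show that the candidate drives weakly, if at all, in this background, but it would not show that the gene is incapable of strong drive. A wtf driver gains its advantage because spores lacking it receive poison without enough antidote. Deleting your candidate removes only one possible source of antidote among roughly thirty related genes. If another locus makes a compatible one and both parents carry it, every spore inherits protection. You would then see good viability and nearly even transmission, however potent the poison. Sequencing the candidate locus cannot exclude this, and both of your same-genotype crosses would look healthy either way.

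Several other explanations fit poorly. With about a thousand surviving spores, you would not miss strong drive through sampling error. Normal control segregation argues against a general meiotic or scoring problem, and heterothallic parents rule out dilution by self-mating. A small cost of kanMX might explain a slight excess, but would hardly conceal extensive killing. It remains quite possible that the gene makes too little poison or an inactive one, since predicted transcripts establish neither expression nor function. I cannot confidently choose between that and suppression, although so many relatives make suppression a real risk. More tetrads from the same cross would only refine the same ambiguous number.

I would not use this strain pair for the inbreeding experiment, because there is too little drive for inbreeding to slow measurably. Instead, integrate the candidate with its native promoters and a marker at a neutral site in a divergent isolate whose genome lacks a close match to its antidote. Cross that strain to an otherwise identical partner, alongside an empty-vector cross. Strong transmission bias with death of noncarriers would support suppression in your isolate and give you a usable background. If transmission stays near half there too, move to another candidate.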